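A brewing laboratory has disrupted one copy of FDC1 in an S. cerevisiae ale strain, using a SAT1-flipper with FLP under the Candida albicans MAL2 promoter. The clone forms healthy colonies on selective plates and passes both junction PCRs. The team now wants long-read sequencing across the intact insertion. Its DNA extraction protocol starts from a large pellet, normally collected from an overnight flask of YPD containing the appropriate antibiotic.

**1. How should the team produce the cells?**

They should harvest them from YPD agar containing 10 or 75 µg/mL nourseothricin, at a dose that blocks the unmodified ale strain while the clone grows well. They can spread several patches of about 2 × 2 cm, incubate at 28–30 °C for one to two days, and scrape them into water. More patches give a larger pellet. The usual flask may yield too little, because this cassette supports poor growth of S. cerevisiae in selective liquid.

**2. Why not simply leave the antibiotic out of the flask?**

The MAL2 promoter is leaky in this species, so cells that have excised the cassette could accumulate and contribute reads lacking the insertion. If liquid is essential, the culture should be brief, drug-free and treated as potentially mixed.

**3. What should they check in this strain?**

The broth observation is qualitative and comes from W303, so a small selective culture beside the plates will show whether the ale strain behaves similarly. To estimate retention, they should plate equal volumes and divide the colony count on selective agar by that on plain YPD.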